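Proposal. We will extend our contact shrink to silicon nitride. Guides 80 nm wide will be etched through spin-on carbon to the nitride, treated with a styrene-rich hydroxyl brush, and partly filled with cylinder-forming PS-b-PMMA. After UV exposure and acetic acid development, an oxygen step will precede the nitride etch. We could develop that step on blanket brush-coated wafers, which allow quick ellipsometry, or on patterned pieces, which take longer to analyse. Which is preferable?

Review. The blanket route assumes that only the surface treatment lies under each opening, although that treatment covers different materials at the side and the bottom. It may leave them with opposite preferences. A bottom that draws the minority block can become coated with it, and the majority blocks, being attached, build up between that coat and the cylinder.

Nitride is the uncertain surface here. If it attracts PMMA, a time taken from blanket brush will be much too short, and the nitride recipe will be blamed for missing holes.

Use the patterned pieces. A styrene-rich brush that makes carbon PS-wetting can leave TEOS oxide PMMA-wetting, giving a PS plug tens of nanometres thick. For nitride this is only a suspicion. Test it by annealing lamellar PS-b-PMMA, 1.25 periods thick, on brushed and unbrushed carbon and nitride, alongside bare oxide. Islands on brushed carbon, with holes on brushed nitride like those on oxide, would predict a plug. Measure the actual residue by cross-sectional TEM, and time a directional oxygen etch from the in-hole rate, plus overetch.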